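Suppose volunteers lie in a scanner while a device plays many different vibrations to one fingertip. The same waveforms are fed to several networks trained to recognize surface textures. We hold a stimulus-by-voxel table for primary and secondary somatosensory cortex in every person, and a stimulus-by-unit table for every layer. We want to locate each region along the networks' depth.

A layer can contain everything a region encodes and much else besides. Write its activations as X = [S, E], with shared features S and extras E, and the voxel responses as Y = SW + noise.

Given enough data, ridge regression puts little weight on E and predicts Y well. Representational similarity analysis instead calculates one minus the Pearson correlation between stimulus patterns, then compares layer and region dissimilarities by Spearman correlation. Because E enters those patterns, a layer with fewer extras may win even if it captures less of S.

Changing volunteers leaves the network's extras in place. Each metric can thus repeat its own answer almost perfectly while contradicting the other, and a bootstrap will miss this.

It follows that we must vary both people and metric. Assign layers both ways with cross-validation, and express depth as (index − 1)/(number of layers − 1). Across network-region pairs, correlate depths between participant halves and between metrics. Weak split-half agreement indicates noise, while strong split-half agreement with much weaker cross-metric agreement indicates metric dependence. Its size for touch must be measured. Retain only common conclusions, which might amount to one region lying deeper.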